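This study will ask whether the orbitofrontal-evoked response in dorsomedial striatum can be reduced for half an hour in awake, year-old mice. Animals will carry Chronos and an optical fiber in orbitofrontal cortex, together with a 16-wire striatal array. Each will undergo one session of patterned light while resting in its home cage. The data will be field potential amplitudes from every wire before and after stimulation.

Induction will consist of two five-minute blocks at 60 Hz, separated by 14 minutes. We will avoid the slice-derived 5 Hz and theta-burst protocols, because a single session of either leaves this response near control values in awake mice, for undetermined reasons.

Test pulses will run at 0.2 Hz for 30 minutes before and after induction. Wires will be averaged to give one percentage change per mouse. The primary estimate will be the mean change in induced mice minus that in time-matched mice receiving only test pulses, with a confidence interval across animals.

Is success assured? No. Strong depression over tens of minutes is established for this pathway and we expect it here, but laboratories' results differ, so our controls must confirm it in this cohort. That comparison will establish neither a synaptic mechanism nor persistence over days.

A wide interval will call for more animals. A narrow interval around zero will prompt a positive control for responsiveness (cocaine, 20 mg/kg, intraperitoneal), followed by changes to dose, pattern or site. Given a clear, sustained reduction, we will adopt the protocol.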